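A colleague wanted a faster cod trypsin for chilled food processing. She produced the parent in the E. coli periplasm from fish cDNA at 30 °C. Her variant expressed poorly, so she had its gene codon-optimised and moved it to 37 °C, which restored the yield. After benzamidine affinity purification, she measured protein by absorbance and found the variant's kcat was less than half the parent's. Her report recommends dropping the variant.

She should return to the variant's cDNA construct and grow it beside the parent at 30 °C, using larger cultures to get enough. Rescuing the yield changed two things that can each distort apparent kcat, together sometimes severalfold, and binding benzamidine does not establish full activity. Whether cod trypsin responds this way is uncertain, since support comes from one related protease. She can find out with several independent matched batches, dividing Vmax by titrated active sites. The variant should be dropped only if its deficit persists beyond their scatter.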